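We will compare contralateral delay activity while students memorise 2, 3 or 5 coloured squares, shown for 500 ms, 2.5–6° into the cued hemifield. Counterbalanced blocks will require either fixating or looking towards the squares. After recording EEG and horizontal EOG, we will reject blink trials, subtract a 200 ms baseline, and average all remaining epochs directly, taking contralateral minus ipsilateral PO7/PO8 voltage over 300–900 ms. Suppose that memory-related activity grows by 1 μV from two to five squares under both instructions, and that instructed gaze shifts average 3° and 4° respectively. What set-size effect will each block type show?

Rejecting blinks leaves horizontal eye movements in the averages. The cornea is positive relative to the retina, so looking towards the squares makes the ipsilateral scalp more positive and the contralateral scalp more negative, which is the polarity of contralateral delay activity. This offset lasts as long as gaze is displaced, and a prestimulus baseline cannot remove it.

Equal gaze shifts would cancel between set sizes, but ours are 1° larger for five squares. That adds roughly 15 μV to the horizontal EOG. If a few percent reaches the PO7/PO8 difference, it contributes roughly 0.2–0.7 μV, a substantial fraction of the memory effect. We will therefore need to calibrate this spread using saccades without a memory task, correct for it, and check residual EOG during fixation before comparing memory activity.

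As planned, fixation blocks should show about 1 μV more negativity for five squares than for two, provided gaze stays central. Gaze-shift blocks should show a larger effect, roughly 1.2–1.7 μV, with the excess coming from the eyes.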